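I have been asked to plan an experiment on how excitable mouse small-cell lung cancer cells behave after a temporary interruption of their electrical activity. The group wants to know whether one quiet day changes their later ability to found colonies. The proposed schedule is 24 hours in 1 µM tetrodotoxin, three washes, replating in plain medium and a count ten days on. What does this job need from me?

My first check is whether the schedule matches the question. It would mislead me if we were asking whether growth requires firing. Washed cells can't be assumed to remain inhibited, and in this cell type they can form more colonies, although sustained block gives fewer. But we are asking what follows a temporary interruption, so removing the drug is part of the very treatment we want to study.

I need a vehicle flask that gets the same 24 hours, washes and handling. I'll count live cells after washing and seed equal viable numbers, so that unequal starting numbers don't distort the comparison. For each independent repeat, I'll divide the pretreated colony count by the vehicle count.

A ratio above one wouldn't surprise me, though it wouldn't tell me why. Rebound firing and better survival of replating are both possible, and a count can't separate them.

I'll run the schedule as proposed and report the ratio as the effect of a one-day block followed by release.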